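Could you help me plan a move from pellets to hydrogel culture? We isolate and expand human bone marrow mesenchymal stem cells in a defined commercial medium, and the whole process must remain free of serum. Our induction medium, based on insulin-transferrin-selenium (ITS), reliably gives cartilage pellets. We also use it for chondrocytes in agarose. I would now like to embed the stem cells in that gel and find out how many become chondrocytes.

The most important change is to keep some expansion medium in the feed throughout induction. Marrow cells raised without serum can die in agarose on a recipe that serves both their pellets and embedded chondrocytes well.

Start with expansion medium at 5% of the final volume, keeping your induction factors at their usual concentrations. With SPE-IV, this supports survival and still allows differentiation. The evidence covers one product at one dose, so if yours differs, try 0%, 2.5%, 5% and 10%. Nobody knows which component protects the cells, so albumin-containing ITS+ is not an established alternative.

Cast first-passage cells at 9 million per mL in 2% low-melting agarose. Feed daily for three days and every two to four days afterward.

Near day 10, examine each condition with a live/dead stain. Leave those gels undigested, since releasing cells may itself kill them.

On day 21, digest the remaining gels with agarase and use flow cytometry to count live cells containing cartilage-specific procollagen IIB. Adopt a dose that gives both good survival and good conversion.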